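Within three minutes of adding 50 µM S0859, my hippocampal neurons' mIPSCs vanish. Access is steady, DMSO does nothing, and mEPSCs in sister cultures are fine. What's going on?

S0859 is most likely blocking your GABA-A responses. At 50 µM it can abolish them within minutes in hippocampal cultures while sparing glutamatergic currents, so this is not evidence that bicarbonate transport is involved. The action is probably postsynaptic and independent of the transporter, but confirm that in your cells.

1. Puff 30 µM isoguvacine, or about 10 µM GABA or muscimol, in TTX before, during and after the drug. A lost response places the effect postsynaptically. A preserved one points to GABA release or vesicle filling.
2. Repeat at several holding potentials with a strongly pH-buffered internal, and compare with vehicle rundown. Block reduces slope conductance, whereas a chloride shift moves the reversal potential and can hide minis. The latter is unlikely with a high-chloride internal.
3. Repeat in bicarbonate-free HEPES. Persistence argues against bicarbonate transport, and rapid inhibition in an outside-out patch would be strong evidence for direct block.
4. Try 1, 3, 10 and 30 µM, since the potency of the block is uncertain. Washout may be slow for this lipophilic compound, and recovery won't tell you which target was responsible.

Look at the first minutes of your existing traces, too. Events that shrink into the noise favour a postsynaptic action, while full-sized events becoming rarer favour reduced release.

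To study the transporter's role in inhibition, knock down or delete the isoform you care about. A lower dose helps only if it spares GABA-A conductance and still slows pH recovery from an acid load. DIDS is a poor substitute because it has its own effects on anion channels.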